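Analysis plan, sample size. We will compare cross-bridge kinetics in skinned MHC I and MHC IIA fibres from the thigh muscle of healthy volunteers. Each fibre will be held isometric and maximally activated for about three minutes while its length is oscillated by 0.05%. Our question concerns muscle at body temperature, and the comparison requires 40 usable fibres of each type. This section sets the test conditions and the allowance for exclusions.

Exclusions arise when fibres fit poorly or lose over 10% of their tension, and such damage probably depends heavily on attachment and imposed movement. We will therefore fix the ends with glutaraldehyde, activate once at 15°C, relax, and measure at 37°C. Despite fast fibres' reputation for heat damage, we expect about 5% exclusions in either type, so heavy oversampling is unnecessary. Testing 40/(1 − exclusion fraction) means 43 per type, or 46 at a cautious 12%. Because this expectation rests on limited evidence, we will monitor losses by type.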